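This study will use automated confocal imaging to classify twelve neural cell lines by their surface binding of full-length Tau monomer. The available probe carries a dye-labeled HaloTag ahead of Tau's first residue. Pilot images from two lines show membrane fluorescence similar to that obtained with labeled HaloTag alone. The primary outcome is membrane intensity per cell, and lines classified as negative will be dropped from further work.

A hasty classification could discard lines that bind Tau well. Bulky N-terminal tags can abolish binding despite intact heparin-binding repeats, probably by obstructing an N-terminal contact region. Because that evidence comes from APEX2, we will test HaloTag directly.

Before screening, we will make a C-terminal fusion and titrate both orientations and free HaloTag on neuroblastoma cells at matched concentrations around 200 nM. After correcting for dye incorporation, we will subtract the free tag's intensity. Screening will use the C-terminal probe, provided its net signal increases with dose. Two flat curves will prompt testing with untagged Tau.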